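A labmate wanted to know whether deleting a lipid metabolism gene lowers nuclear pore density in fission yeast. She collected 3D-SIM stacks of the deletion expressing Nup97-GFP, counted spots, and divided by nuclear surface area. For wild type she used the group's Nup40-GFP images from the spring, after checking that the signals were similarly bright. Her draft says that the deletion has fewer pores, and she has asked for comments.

Image wild type and deletion together, both carrying Nup97-GFP, before drawing any conclusion. The choice of nucleoporin reproducibly shifts the count, and neither similar brightness nor a shared subcomplex rules that out. As drafted, the comparison cannot separate genotype from marker, nor does it show that either tag is faulty.

Since Nup97-GFP is new to the group, establish its wild-type baseline in independent cultures, with the Nup40-GFP strain alongside. The cause of such offsets is unknown and the evidence rests on few replicates from one pipeline, so she needs her own measurement.

Even a single marker varies between runs, which is why every experiment needs a control. She should select cells at one cell cycle stage, keep detection settings fixed, and divide each nucleus's density by the mean of that experiment's Nup97-GFP wild type. The figure should show those ratios across replicates.

If a reduction remains, she should measure background-subtracted nuclear fluorescence per surface area in the unreconstructed images. An unchanged value would raise the possibility that pores have clustered into unresolved spots.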